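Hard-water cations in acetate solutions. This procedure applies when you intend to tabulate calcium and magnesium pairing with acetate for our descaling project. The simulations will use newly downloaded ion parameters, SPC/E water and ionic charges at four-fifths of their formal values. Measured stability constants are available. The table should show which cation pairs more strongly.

1. Calculate each ion's acetate affinity with production settings, correcting for standard volume and ionic strength. Subtraction alone is unsafe, because 0.8 underbinds calcium in some models and can falsely favor magnesium by about 3 kJ/mol.
2. Compare both values and their difference with measurement, matching the bound-state definition so that like meets like.
3. Refit whichever ion misses, since longer runs cannot repair parameters. Try 0.85 for weakly bound calcium, though it may not suit these files.
4. Enter a preference only once both ions and their difference agree with experiment.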